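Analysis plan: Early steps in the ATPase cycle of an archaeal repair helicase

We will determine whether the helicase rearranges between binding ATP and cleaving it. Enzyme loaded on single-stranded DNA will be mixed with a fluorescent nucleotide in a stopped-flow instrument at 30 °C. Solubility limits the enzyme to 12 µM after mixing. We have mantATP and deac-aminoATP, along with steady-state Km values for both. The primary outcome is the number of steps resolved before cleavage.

A quick count of exponentials could report one step where there are two. A rearrangement may raise fluorescence while departure of the diphosphate lowers it. If cleavage and release are fast, both changes have the same observed rate and can cancel. The slow amplitude is roughly fD × ΔFD − fT × ΔFT, where f is the fraction bound, ΔF is the enhancement over free nucleotide, and D and T denote the product and initial triphosphate complexes. Product affinity will therefore decide which analog we use.

**Analog selection.** We will measure binding of each labeled diphosphate to enzyme-DNA, fit kobs = kon[diphosphate] + koff, and calculate Kd = koff/kon. An unlabeled ADP chase will check the imprecise intercept. Km will not serve as a substitute.

Retention will be estimated as fD ≈ [E]/([E] + Kd). At 12 µM enzyme, retaining 90% requires a Kd of about 1.3 µM or less. We will take the analog with the highest retention, provided it is hydrolyzed and binds several times faster than the following step.

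**Acquisition.** Reactions will contain 12 µM enzyme, 2 µM nucleotide and saturating DNA. A parallel diphosphate mix reaching the same final fluorescence will support assignment of the endpoint to the product complex.

**Order of events.** We will measure cleavage by quench-flow and phosphate release with a biosensor. Rates matching the slow phase would leave either cleavage or an earlier step as rate-limiting. We will therefore test identically labeled ATPγS, after confirming negligible hydrolysis during recording. A persisting phase will support a pre-cleavage rearrangement if its rate plateaus with enzyme concentration and it survives with a single-isomer label.

**Reporting.** Rates will be reported as specific to the analog. If neither product is well retained, we will model release explicitly and regard an absent phase as inconclusive.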